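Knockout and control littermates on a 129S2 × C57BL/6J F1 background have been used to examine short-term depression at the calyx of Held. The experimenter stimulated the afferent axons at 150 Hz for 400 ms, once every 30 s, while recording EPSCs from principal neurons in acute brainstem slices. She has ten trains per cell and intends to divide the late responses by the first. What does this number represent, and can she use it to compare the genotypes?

Let R be the available fraction of synaptic resources. Each spike uses a fraction f of what remains, and resources return with time constant τ. At firing rate r,

dR/dt = (1 − R)/τ − f × r × R.

Setting the derivative to zero gives R = 1/(1 + fτr). If response size follows R, then

late response / baseline ≈ (1 + fτ × prior rate) / (1 + fτ × train rate).

The prior rate matters in an intact animal, where the cochlea drives firing even in silence. This hybrid's rapid spontaneous activity raises the numerator, which probably explains why sound causes so little further depression. Such experiments call for young adult C57BL/6J mice and attention to cells below 20 Hz.

Her recordings, however, come from slices. The axons are cut off from the cochlea and essentially silent between trains, and 30 s allows ample recovery. With a prior rate of zero,

late response / first response ≈ 1/(1 + fτ × 150 Hz).

Her number therefore measures depression from rest. She should keep the hybrids, average the trains within each cell, and compare genotypes as planned.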